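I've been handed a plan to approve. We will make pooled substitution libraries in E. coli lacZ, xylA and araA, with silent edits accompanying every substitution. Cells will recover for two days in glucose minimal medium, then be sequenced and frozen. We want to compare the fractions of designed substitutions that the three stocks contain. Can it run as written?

Most people would worry about sequencing errors posing as variants, but requiring the accompanying silent edits in each read takes care of that.

What catches my eye is the early head count. Being present can be mistaken for working when a tougher demand is still to come. With essential genes, defective variants outlast recovery and then vanish at different rates, inflating tolerance unevenly. Those libraries need about 15 more generations, to a shared plateau.

That problem requires growth to depend on the edited protein. These three enzymes serve in using lactose, xylose and arabinose, and our cells will be living on glucose. Losing their activity sets up no delayed failure, and we claim nothing about their function.

I'll approve it. We'll sequence straight after recovery at comparable depth per variant, divide detected by designed substitutions for each gene, and freeze the stocks without further passaging.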